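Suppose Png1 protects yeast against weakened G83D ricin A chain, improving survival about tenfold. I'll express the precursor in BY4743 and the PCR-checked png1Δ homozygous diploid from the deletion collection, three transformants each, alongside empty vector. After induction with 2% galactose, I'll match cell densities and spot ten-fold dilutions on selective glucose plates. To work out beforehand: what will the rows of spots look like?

I'll start with what the plate counts. Glucose shuts off the galactose promoter, so each spot reports how many cells survived induction and can still form colonies. Matching optical density counts dead cells along with living ones, which preserves the difference in viable fraction. Any lingering A chain may delay recovery, but the survivors should then grow fairly normally.

If I spot roughly 10 µL at an OD of 0.1, I deposit about 10,000 cells, followed by 1,000, 100, 10 and 1. Suppose, purely for illustration, that half the parental cells survive this weakened variant. That gives about 5,000, 500, 50, 5 and zero or one colony. With tenfold lower survival, the deletion gives 500, 50, 5, zero or one, and none. The densest spots can saturate and look similar, so I would read the dilute end. A density error of 20 or 30 percent is small beside a tenfold effect.

Could an unrelated mutation in the library strain produce the difference? The PCR confirms only the deletion, and all three transformants share the same background. However, such a mutation would have to alter survival about tenfold specifically when the A chain is expressed, since a general growth or galactose defect would also appear with empty vector. That is unlikely beside the direct explanation, given that Png1 deglycosylates misfolded proteins leaving the ER and assists their disposal. Restoring PNG1 would confirm the attribution, but this concern doesn't change my prediction.

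I expect the two empty-vector rows to look alike and extend furthest. BY4743 expressing G83D should grow nearly as far or somewhat less, while png1Δ expressing G83D should fade out about one spot earlier than that in all three transformants. Each deletion spot should resemble the next more dilute spot of the parent, with fewer colonies of broadly similar size.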